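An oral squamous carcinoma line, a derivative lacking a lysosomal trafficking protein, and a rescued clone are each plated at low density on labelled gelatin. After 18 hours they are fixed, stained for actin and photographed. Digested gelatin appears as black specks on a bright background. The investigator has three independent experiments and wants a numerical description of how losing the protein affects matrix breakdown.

Let U be the specks under cells and D the specks elsewhere. Invadopodia contribute to U, while secreted, vesicle-borne protease can contribute to D. At equal cell numbers, the fold change in their sum is

w × (fold change in U) + (1 − w) × (fold change in D),

where w = U/(U + D) in the control. This weighted average necessarily understates the larger change, which may well be in D. Using U alone omits D entirely. We therefore count them separately, blind, using a filled actin mask as the boundary.

Each count needs its own denominator. U comes only from degrading cells, so divide by their number, and also report their percentage among all cells. D can be seen only on exposed gelatin, so divide by field area minus mask area. Density and incubation time must match, because both also influence D.

Finally, D includes coating defects and footprints. Estimate defects from a coverslip incubated without cells. Footprints depend on travel, so track all three lines on identical gelatin. Higher D without higher speed makes travel an unlikely cause, but attributing it to secretion still requires finding the released protease and depleting it.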